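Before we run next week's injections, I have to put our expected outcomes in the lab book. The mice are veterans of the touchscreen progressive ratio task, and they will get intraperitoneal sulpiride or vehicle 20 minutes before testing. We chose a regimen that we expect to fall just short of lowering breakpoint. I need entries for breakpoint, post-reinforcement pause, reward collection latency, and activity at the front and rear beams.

It would be easy to enter "unchanged" five times, but that assumes breakpoint is the first thing to give way. Spontaneous movement can be more sensitive to a dopamine antagonist than a well-drilled response is. I should forecast the two separately.

For breakpoint, pause and collection latency, I predict little change. The last two are called motor controls, yet they belong to the same trained routine. For the beams, I predict a fall, perhaps by a quarter or so. That size rests on thin evidence, the rear may be spared, and protection by training is only a plausible explanation.

To test this, I'll calculate breaks per minute for each beam and compare each mouse with its own vehicle sessions from this experiment. Raw totals would confuse moving less with quitting sooner.

If rates drop while the task measures hold, I'll record the drug as active, although that won't prove it acted in the brain. My next pilot would then extend the delay to about 40 minutes before trying a larger dose.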